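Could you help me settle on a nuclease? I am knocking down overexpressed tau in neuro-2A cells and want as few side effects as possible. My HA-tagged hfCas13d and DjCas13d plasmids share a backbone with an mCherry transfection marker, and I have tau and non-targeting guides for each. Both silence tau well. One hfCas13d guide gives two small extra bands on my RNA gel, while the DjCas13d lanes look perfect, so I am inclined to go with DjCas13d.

Cas13d orthologs can damage messenger RNA and ribosomal RNA to very different degrees. DjCas13d can alter hundreds of genes behind a perfect gel, while hfCas13d sometimes cuts rRNA yet generally disturbs far fewer. Your extra bands are therefore no reason to drop it.

Let your mCherry decide, since no guide targets it. Transfect four wells per enzyme and guide, matching the spacers and keeping each ortholog's own direct repeat. After 48 hours, measure tau knockdown and image at a fixed exposure. Subtract background, then express each enzyme's red signal with the tau guide as a fraction of its own non-targeting signal. At similar knockdown, take the enzyme closest to one, testing the enzyme-by-guide interaction in a two-way ANOVA.

Blot HA in the non-targeting wells too. Unless the worse enzyme is already the scarcer one, lower its dose with filler DNA and repeat. I expect hfCas13d to win, perhaps with some dimming. That expectation rests on few targets, so resolve a close result with triplicate RNA-seq.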